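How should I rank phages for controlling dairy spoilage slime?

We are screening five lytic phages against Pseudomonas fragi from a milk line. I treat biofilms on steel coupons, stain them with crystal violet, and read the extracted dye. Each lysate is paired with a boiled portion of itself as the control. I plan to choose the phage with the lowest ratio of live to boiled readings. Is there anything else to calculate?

Run coupons given the same volume of sterile medium, and rank against those. Boiled lysate may stimulate biofilm, so your apparent winner could simply have the most inflated control, and a phage that encourages slime could go unnoticed. After subtracting blanks, calculate 100 × (treatment − medium) / medium separately for every live and every boiled lysate within each run. Favor the most negative live value. Evidence for this stimulation is narrow and other labs' results conflict, so use the boiled values to see whether it occurs with your isolate.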